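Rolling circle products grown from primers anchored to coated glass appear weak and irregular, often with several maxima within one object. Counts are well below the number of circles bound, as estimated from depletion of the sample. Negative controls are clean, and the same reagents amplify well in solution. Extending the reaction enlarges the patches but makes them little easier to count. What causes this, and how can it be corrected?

The likeliest cause is that the growing strand adsorbs to the coating and spreads out instead of forming a compact coil. One product then shows several weak maxima, and many fall below the detection threshold. Longer reactions add area with little gain in peak brightness.

Address the possibilities in this order:

1. For spreading, include 15% PEG 4000 during amplification. On streptavidin glass this gives brighter, rounder and more numerous spots, possibly by keeping the strand off the surface. Other coatings may differ, so compare 0, 10, 15 and 20%. Compaction oligonucleotides tend to give far fewer countable spots. If spreading remains, block with 1% BSA for 30 minutes, include 0.2 mg/mL BSA and 0.05% Tween 20 in the reaction, and amplify for 45 to 60 minutes. Keep the surface wet.
2. Some circles may never be copied because their primers are inaccessible. Use a 5' anchor with a PEG spacer or 10 to 20 extra nucleotides, and try a lower primer density. Two or three phosphorothioate linkages at the 3' end protect the primer from phi29.
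3. Depletion may overstate capture, since it includes circles lost to vessel walls or bound nonspecifically. Measure it on a primer-free surface, and use low-binding plastics.
4. Products may detach during processing. Image the same field before and after washing, and use covalent or dual biotin anchors if objects disappear.

To confirm the cause, amplify the same circles for the same time in solution, deposit the products, and compare them with sparse surface-grown ones. Similar integrated intensity over a larger area indicates spreading, whereas much lower intensity suggests impaired growth or labelling. If PEG restores bright spots but counts stay low, investigate the last three causes.

If the patches persist, change to PEG-passivated glass, particularly if the present coating is positively charged, or amplify in solution and capture afterwards. Count whole objects rather than maxima. With PEG on streptavidin glass, counts can approach one spot per captured circle, but calibrate against a dilution series, since not every circle in the sample is captured.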